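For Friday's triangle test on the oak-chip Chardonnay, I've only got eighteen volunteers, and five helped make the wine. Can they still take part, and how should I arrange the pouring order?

Yes, use all eighteen. Knowing the wine doesn't reveal which glass is odd, provided the five don't pour, see the codes or watch the setup. They may be more sensitive to the oak, so mark their ballots, but decide now that the full panel is your result.

Call the wines A and B, and randomly assign three people to each of the six orders: AAB, ABA, BAA, BBA, BAB and ABB. Give the five winemakers different orders. Pour 30 mL per glass, all at the same temperature, around 15 °C, with random three-digit codes and covers. You need 810 mL of each wine, which is more than one bottle, so open two, check for faults and blend each pair. If the chips changed the color, use black glasses.

Have everyone taste left to right, spit and choose the odd glass without talking, even if they must guess.

You need 10 correct out of 18 for significance at the 5% level. If people drop out, you need 10 of 17, 9 of 14 to 16, or 8 of 12 or 13. A panel this size will usually catch a clear difference but can easily miss a subtle one, so a lower score doesn't show that the wines are the same. Add a comment line to learn whether oak was what people noticed.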